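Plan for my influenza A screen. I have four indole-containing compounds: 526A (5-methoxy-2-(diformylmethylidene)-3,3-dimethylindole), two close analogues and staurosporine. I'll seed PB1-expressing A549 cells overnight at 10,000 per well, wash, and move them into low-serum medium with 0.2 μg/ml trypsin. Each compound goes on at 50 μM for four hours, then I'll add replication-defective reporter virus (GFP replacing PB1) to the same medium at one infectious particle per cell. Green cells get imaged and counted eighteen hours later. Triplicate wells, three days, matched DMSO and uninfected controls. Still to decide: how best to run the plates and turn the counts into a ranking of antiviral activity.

I expect one infectious particle per cell to infect about 63% initially, giving roughly 6,000 or more green cells per control well. That is plenty, but each must survive 22 hours of compound exposure to be counted.

Staurosporine triggers apoptosis at roughly 0.1 to 1 μM over hours to a day. At 50 μM, I am some 50 to 500 times above that, in low serum. Damage will begin during the four-hour pretreatment, while GFP needs several further hours to appear. Those wells should be nearly dark because the cells are dying or gone. I cannot predict the toxicity of 526A and its analogues, but losing half the cells would mimic 50% inhibition. Uninfected wells scored only for green cells would reveal none of this.

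Raw counts would therefore probably rank staurosporine first for the wrong reason. I would run dilution series from 50 μM downward, reaching subnanomolar levels for staurosporine, with DMSO matched and edge wells avoided. I would add nuclear and dead-cell stains, plus an ATP assay on identically treated uninfected wells. Then I would calculate the green fraction of live cells relative to DMSO, only where cell number and viability stay above roughly 80%, and rank by EC50 and CC50/EC50. Anything that suppresses GFP only at toxic doses gets reported as cytotoxic, with no antiviral rank.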